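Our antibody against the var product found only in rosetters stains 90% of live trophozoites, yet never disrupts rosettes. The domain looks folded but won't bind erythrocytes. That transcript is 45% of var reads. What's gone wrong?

Probably nothing has failed technically, and you have made a good antibody against a passenger. One PfEMP1 per cell is the norm, but some cultured lines appear to display two, and selecting for rosettes then enriches both. A variant can therefore be unique to rosetters and stain 90% of cells without being the ligand. Failure in both binding and disruption points that way.

Look first at the other 55% of var reads. Keep every abundant, enriched transcript, even one also present at a low level in non-rosetters. Express each NTS-DBLα, test erythrocyte binding in parallel (100 µg/ml, one hour on ice) with rosetting and non-rosetting control domains, and raise IgG against binders. The adhesin is the variant for which staining, binding and disruption agree. Co-display is not firmly established, so check it by two-colour staining with cross-adsorbed antibodies. Also check under the microscope that the rosettes don't sit in your unstained minority.

If there is no rival, or none binds, the binding site may lie elsewhere in the PfEMP1 or need a larger unit. Express the whole NTS-DBLα-CIDR head structure and the remaining domains in HEK293 or insect cells, and test erythrocyte binding at about 0.1 to 10 µM. Try clustering them on beads, with and without 10% human serum, because binding can be weak or depend on IgM and α2-macroglobulin. That could also rescue your present domain.

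The next possibility is that a RIFIN or STEVOR makes the rosettes. Much stronger rosetting with group A than group O cells would fit a RIFIN, though some PfEMP1s share that preference.

The quickest discriminator for that is mild trypsin treatment. Treat purified infected cells with 1, 10 and 100 µg/ml for about 10 minutes at 37°C, stop with soybean inhibitor, and add untreated erythrocytes. Losing staining and rosetting together supports PfEMP1 without saying which one, whereas rosettes that outlast the staining suggest another ligand. Alongside, disperse some rosettes and let them reform in up to 1 mg/ml IgG, with a preimmune control, since prevention is easier than disruption.

If it remains unclear, reclone and see which var rosetting follows, measuring all candidates. The decisive test is to disrupt the gene or select for its expression by selection-linked integration, and I'd hold off on more rabbits until you have a binding construct or that result.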